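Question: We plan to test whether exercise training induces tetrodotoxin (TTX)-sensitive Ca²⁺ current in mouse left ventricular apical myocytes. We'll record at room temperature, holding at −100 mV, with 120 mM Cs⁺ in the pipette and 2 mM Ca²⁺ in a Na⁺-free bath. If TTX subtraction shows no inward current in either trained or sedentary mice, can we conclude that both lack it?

Best answer: One of your supporting ingredients is sixty times as concentrated as the ion you're measuring. At that excess, even a feeble side activity can rival the signal. Membrane researchers meet this when salt, added only for osmotic balance, lets gold nanoparticles make lipid vesicles leak. The reason is uncertain, and a salt-only blank gives no warning.

Your control has a blind spot too. Cs⁺ is there to block K⁺ channels, but it also passes slightly through Na⁺ channels. TTX stops that efflux along with Ca²⁺ entry, so subtraction returns their sum. In mouse apex, the efflux can hide the inward current completely. You could therefore miss both the current and an effect of training.

So no, absence wouldn't follow. Replace Cs⁺ with impermeant N-methyl-D-glucamine (NMDG⁺), using 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. Keep Cs⁺, K⁺ and Na⁺ out of all salts and titrants. Then subtract records in at least 10 µM TTX, and compare whole current–voltage curves between groups.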